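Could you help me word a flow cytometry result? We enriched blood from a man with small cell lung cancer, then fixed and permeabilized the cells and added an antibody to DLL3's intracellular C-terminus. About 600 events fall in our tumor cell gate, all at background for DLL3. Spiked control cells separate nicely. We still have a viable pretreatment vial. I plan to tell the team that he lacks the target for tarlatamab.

Write "cytoplasmic epitope not detected" for now. Tarlatamab binds extracellularly, and limited evidence suggests that tail splicing can abolish staining like yours in a tumor that still responds. Your spiked cells cannot reveal his isoforms.

Split the vial. Run live, unpermeabilized cells with a validated extracellular DLL3 antibody. From the remainder, amplify and sequence the tail-encoding RNA alongside your positive control. Surface signal plus altered splicing suggests a missed target, whereas no signal and scant transcript suggest low expression. These checks are clinically unvalidated, but your present stain alone should not rule out treatment.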